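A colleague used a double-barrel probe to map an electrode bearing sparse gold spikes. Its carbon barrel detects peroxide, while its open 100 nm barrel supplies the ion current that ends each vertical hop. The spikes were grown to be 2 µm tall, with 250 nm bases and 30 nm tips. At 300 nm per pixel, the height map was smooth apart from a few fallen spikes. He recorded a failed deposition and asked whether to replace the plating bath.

The map does not justify replacing it. Despite the extra electrode, this probe finds surfaces through a drop in ion current, and walls parallel to its approach cause very little drop. The expected wall angle is arctan[(250 − 30)/4000], about 3° from vertical, and the tips are much smaller than the aperture and pixels. Standing spikes could lose their entire height in the image because the probe stops only near the electrode. Fallen ones would show because their sides face the opening.

He should tilt both probe and hopping axis, starting near θ = 33° above the surface. Hops must exceed H/sin θ, about 3.7 µm for height H = 2 µm. Each spike will shadow H/tan θ, about 3.1 µm, so he should also rotate the sample and rescan. After slope correction, height is w sin θ + u cos θ, with w pointing back along the probe and u perpendicular and upward.

Evidence for this disappearance is limited, and sideways contact remains possible. He should test the probe on an array examined by electron microscopy before and afterward.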